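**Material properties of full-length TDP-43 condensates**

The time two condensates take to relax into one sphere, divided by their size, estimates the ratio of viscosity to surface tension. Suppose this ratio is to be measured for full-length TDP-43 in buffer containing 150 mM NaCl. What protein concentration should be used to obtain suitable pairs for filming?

Most people would begin with a concentrated sample and add more protein if the droplets looked small. That backfires with the isolated, His-tagged low-complexity domain dissolved from powder in 10 mM phosphate at nominal pH 6.0. Its droplets fuse at 40 μM but are smaller and do not fuse at 100 μM, and turbidity falls between 100 and 200 μM.

Full-length protein in salt may behave differently, so let a short series decide. Find the lowest concentration at which condensates appear, then try fresh samples in twofold increments. Keep the salt, final pH and time since mixing the same. In each sample, measure diameters and watch whether touching condensates merge. Cloudiness cannot supply that information.

When a sample is clear or its condensates fail to merge, examine a weaker one before adding protein or describing the material as solid. Fusion in the weaker sample would show that the failure was specific to the conditions.

Collect relaxation movies at the concentration that most reliably provides large, fusing pairs.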